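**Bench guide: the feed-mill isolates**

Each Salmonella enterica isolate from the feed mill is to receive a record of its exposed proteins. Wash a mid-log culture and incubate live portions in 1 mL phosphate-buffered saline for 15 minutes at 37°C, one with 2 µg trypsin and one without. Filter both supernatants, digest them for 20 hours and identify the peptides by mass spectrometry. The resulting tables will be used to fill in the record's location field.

1. Look up FlgM and the Sip proteins in both tables for every isolate. In live Salmonella enterica, these secreted proteins appear after trypsin treatment while escaping detection in digested controls, with the pattern varying by strain.
2. Subtract normally those recovered similarly, since the control accounts for them.
3. If neither table lists them, verify secretion, because absence alone is uninformative.
4. Enter trypsin-only ones as "protease-dependent recovery". Their origin is unresolved, so subtraction cannot locate them.
5. Enter "surface" only after independent confirmation, such as immunofluorescence of unpermeabilised cells.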